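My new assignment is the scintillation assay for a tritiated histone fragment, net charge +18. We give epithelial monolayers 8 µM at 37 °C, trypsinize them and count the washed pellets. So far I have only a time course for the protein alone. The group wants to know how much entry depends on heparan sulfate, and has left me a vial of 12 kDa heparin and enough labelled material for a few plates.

The natural first move is to pick one heparin dose and call the lost counts the dependent fraction. But I could gain counts. With protein in excess, long chains can form aggregates that cells appear to endocytose, raising uptake severalfold. Trypsin won't remove what is already inside.

I estimate capacity from charge: 55/18 is about three proteins per chain. My 8 µM would fill 2.7 µM chains, which at 12 kDa is 32 µg/mL. A competition control needs at least three times that. Low doses can inhibit too, and labs differ, so this arithmetic only places my series. I'll try 0, 4, 12, 32, 100 and 200 µg/mL before committing to replicates.

I'll dose without spinning or filtering, and check matching unlabelled mixtures and protein alone by light scattering. I'll repeat any enhancing dose at 4 °C against a cold control, and separately with a short fragment. Particles, cold inhibition and no fragment boost would together point to aggregate endocytosis. Heparinase treatment can then test the dependence itself.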